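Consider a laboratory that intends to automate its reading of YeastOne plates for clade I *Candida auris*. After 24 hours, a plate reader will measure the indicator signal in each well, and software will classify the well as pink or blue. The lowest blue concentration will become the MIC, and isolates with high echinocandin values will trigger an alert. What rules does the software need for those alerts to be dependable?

The signal arises when metabolizing yeast convert a dye, and even a visibly thinned population can turn a well pink. By eye, roughly a third of clade I *FKS1* wild types do this across all caspofungin concentrations and are wrongly called resistant. Expect an instrument measuring that dye to inherit the error. Mutants can yield the same color, so suppressing these alerts is unsafe.

The software should divert uniformly pink caspofungin rows to a person, who records the lowest concentration with about half the growth of the drug-free control, labeled as off-label. For all isolates, it should also flag anidulafungin or micafungin color MICs above 0.25 mg/L.

Is this certain to work? No. Visual growth reading corrects most false calls, but it is subjective, and transfer to other laboratories, instruments and clades is unproven. Have two blinded operators run the workflow on sequenced wild types and mutants, with uniformly pink examples of each. Adopt it if both clear most pink wild types and catch every mutant. If not, route uniformly pink isolates to confirmatory testing.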